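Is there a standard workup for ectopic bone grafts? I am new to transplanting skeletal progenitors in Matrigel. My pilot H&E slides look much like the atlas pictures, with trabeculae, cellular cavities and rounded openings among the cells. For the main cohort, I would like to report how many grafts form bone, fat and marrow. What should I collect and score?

An adipocyte emptied by solvents and a pocket of surviving Matrigel can look alike on H&E, even two months after implantation. Matching the atlas could therefore give you a fat-positive score for a graft without any fat. The support for this is limited, with gel identified by elimination, so check your own material as follows.

1. Divide the tissue between paraffin for perilipin and frozen blocks for Oil Red O. Process a fat-containing control in parallel.
2. Score fat as present when the openings have perilipin-positive edges and lipid staining agrees. When both are negative and the control is positive, record them as non-adipocytic. That result does not prove the cells are incapable of making fat.
3. Distinguish the cavities from inflammation by locating erythroid, granulocytic and lymphoid precursors, megakaryocytes and sinusoids.
4. Keep extra grafts fresh for cytometry of lineage-negative, Sca-1-positive, c-Kit-positive cells. Acquire plenty of events, since late grafts may hold only around one per thousand cells.

Report qualifying cavities as "marrow-like." Claiming a functional stem cell niche takes long-term reconstitution assays.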